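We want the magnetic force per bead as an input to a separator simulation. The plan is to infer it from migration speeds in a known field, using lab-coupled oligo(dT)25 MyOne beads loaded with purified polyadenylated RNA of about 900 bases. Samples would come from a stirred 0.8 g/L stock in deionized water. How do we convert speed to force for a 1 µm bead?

Measure in lysis/binding buffer (15.76 g Tris-HCl, 21.20 g LiCl and 10.0 g SDS per litre, pH 7.5), probe-sonicating after storage and before each test (52.3 kW/m³, 0.4 L, 1 minute). Speed v arises when magnetic pull balances drag. For n joined beads, nF = 3πηdv, with force per bead F, viscosity η and effective diameter d. Since n grows faster than d, clumps move faster, and treating them as single beads inflates F. Water produces clumps within minutes, whereas stirred buffer keeps these beads single. Use buffer speeds and viscosity, with n = 1 and d = 1 µm.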